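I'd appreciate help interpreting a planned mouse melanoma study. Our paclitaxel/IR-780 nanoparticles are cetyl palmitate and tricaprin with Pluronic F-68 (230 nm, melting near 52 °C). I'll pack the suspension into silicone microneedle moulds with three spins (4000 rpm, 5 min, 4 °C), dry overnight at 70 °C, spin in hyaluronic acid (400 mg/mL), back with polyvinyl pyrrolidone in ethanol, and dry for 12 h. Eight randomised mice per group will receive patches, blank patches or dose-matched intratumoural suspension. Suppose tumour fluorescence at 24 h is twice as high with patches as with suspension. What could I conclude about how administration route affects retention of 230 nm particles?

Your comparison depends on both routes delivering the same particles, so I would look first at the moulding. Spinning a suspension into moulds and drying it warm works for materials that stay solid and redisperse, such as silica or polymers well below their softening temperature. Your particles keep their shape because the lipid is solid, and they melt near 52 °C. Overnight at 70 °C, they will be liquid droplets packed together while the water disappears.

Could the Pluronic keep them separate? It can stabilise molten droplets in plenty of water, but that protection relies on hydrated chains, and F-68 itself melts in the low fifties. The hyaluronic acid arrives too late to act as a spacer. Extensive coalescence is therefore likely, leaving fused lipid in the needle tips on cooling, with paclitaxel and dye redistributed. The needles could still look perfect, and a waxy deposit could easily linger longer than an injected suspension.

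The readout is a second concern. IR-780 can degrade with prolonged heating, and its brightness depends on aggregation and its surroundings. Those effects could plausibly reach twofold in either direction, even at matched nominal doses. Fluorescence also follows the dye whether or not it remains in a particle, and blank patches address neither issue.

You could conclude that the patch product gives twice the tumour fluorescence at 24 h, but not that route changes the retention of 230 nm particles, because the patches probably no longer contain them. Before using mice, dissolve a finished patch and compare particle size, recovery in the dispersed fraction and dye fluorescence with the starting suspension. Include microscopy, since light scattering can miss lumps that float or settle. I would switch to drying at room temperature or below, perhaps with trehalose, confirm redispersion near 230 nm, and then match the dose actually delivered and normalise to each tumour's early signal.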